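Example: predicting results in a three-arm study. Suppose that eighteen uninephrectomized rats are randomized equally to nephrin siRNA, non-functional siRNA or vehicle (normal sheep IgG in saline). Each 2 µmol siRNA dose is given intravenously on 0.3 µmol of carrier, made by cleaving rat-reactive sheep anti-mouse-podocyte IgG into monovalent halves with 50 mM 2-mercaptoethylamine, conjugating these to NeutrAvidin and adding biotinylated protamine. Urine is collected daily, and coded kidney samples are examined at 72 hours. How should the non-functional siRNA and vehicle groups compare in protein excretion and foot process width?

The comparison turns on whether the carrier injures podocytes without any silencing, since the vehicle contains neither podocyte-binding antibody nor protamine. Normal sheep IgG is a suitable inert control, but the parent anti-podocyte antibody is potentially nephritogenic.

The first concern is complement. Familiar antibody injury depends on intact, bivalent IgG that crosslinks antigen and presents clustered, paired Fc regions to C1q. Monovalent halves largely lack these properties. However, mild 2-mercaptoethylamine cleavage was worked out mainly on IgG from species such as rabbit, and it relies on hinge disulfides being more easily reduced than the others. Sheep IgG shares that general architecture, so the method should transfer, although the yield may differ. Some halves may reassociate noncovalently or share a NeutrAvidin, but hinge reduction itself impairs complement activation, and bulky conjugation should hinder it further. The dose is substantial, roughly 20 mg of antibody protein, yet only part of a whole-IgG preparation is podocyte-specific. Injury would require enough surviving, competent antibody to form dense deposits and overcome the podocyte's complement regulators. That is unlikely with a properly cleaved preparation, and glomerular C3 or C5b-9 staining would reveal it.

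The second concern is protamine, which can efface foot processes by neutralizing their surface charge. That effect requires free polycation at high local concentration. Here, 2 µmol of siRNA supplies roughly 80 µmol of negative charge, against roughly 6 to 25 µmol of positive charge from one to four protamines per carrier. The protamine is therefore both tethered and outweighed in charge.

The non-functional siRNA and vehicle groups should be essentially alike, with protein excretion staying near the uninephrectomized baseline and foot processes of normal, similar width at 72 hours. Proteinuria or effacement confined to the nephrin siRNA group could then reasonably be attributed to nephrin silencing.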